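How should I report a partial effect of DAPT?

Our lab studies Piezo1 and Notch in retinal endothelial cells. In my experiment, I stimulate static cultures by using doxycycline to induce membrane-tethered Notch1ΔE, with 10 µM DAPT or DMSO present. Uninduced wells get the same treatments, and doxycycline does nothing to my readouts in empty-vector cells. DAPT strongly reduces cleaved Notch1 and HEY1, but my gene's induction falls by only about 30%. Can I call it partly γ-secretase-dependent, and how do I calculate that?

Yes, provided the reduction is reproducible. The standard comparison suits your design.

A loss of that size is ambiguous when cells are stimulated with the Piezo1 agonist Yoda1. DAPT can reduce the resulting calcium entry by roughly 30%, so a calcium-responsive gene may decline whether or not Notch controls it. Those experiments call for calcium measurements and a second blocker, such as GI254023X.

Your stimulus is Notch1ΔE, which lacks most of the extracellular domain and is a ready-made γ-secretase substrate. Its activation needs no Piezo1 opening, so that concern does not apply. Proceed as follows.

1. Calculate ΔCt for each sample by subtracting the Ct of a stable reference gene from that of your target, after averaging technical replicates.
2. Subtract the ΔCt of the uninduced DMSO sample from the same experiment, and convert to relative expression with 2^(−ΔΔCt). Using one calibrator keeps all four groups on the same scale.
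3. Find the induction under DMSO by subtracting uninduced from induced expression. Do the same for the DAPT pair.
4. Calculate the inhibited fraction as 1 − (DAPT induction / DMSO induction).
5. Repeat this for each independent experiment, and report the individual values, their mean and a confidence interval. Wells from a single plating do not count as independent experiments.
6. Show cleaved Notch1 and HEY1 beside your gene to document activation and inhibition. Avoid dividing by a band that is close to background.

If the interval excludes zero, you can write that induction by Notch1ΔE was reduced by about 30% by DAPT, consistent with partial γ-secretase dependence. Describe the remainder as persisting under this treatment, since any residual cleaved Notch1 could still drive a sensitive gene.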